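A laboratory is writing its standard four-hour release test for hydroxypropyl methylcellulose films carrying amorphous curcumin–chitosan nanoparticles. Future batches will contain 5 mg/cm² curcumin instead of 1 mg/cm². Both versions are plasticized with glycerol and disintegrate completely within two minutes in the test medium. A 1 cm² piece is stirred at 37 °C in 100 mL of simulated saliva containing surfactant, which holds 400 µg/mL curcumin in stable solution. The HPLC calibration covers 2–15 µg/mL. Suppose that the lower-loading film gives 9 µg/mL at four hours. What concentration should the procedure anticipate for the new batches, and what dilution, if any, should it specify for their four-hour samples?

A 1 cm² piece of the present film puts 1 mg of curcumin into 100 mL, so complete release would give 10 µg/mL, and your 9 µg/mL represents 90%. The new piece carries 5 mg, giving a ceiling of 50 µg/mL and a proportional value of 45 µg/mL. What matters is whether anything between film and injector would change that percentage.

The film could slow release if higher loading made it a more persistent barrier, but both versions disintegrate within two minutes, leaving nearly the whole test for the freed particles to dissolve. Curcumin then has to leave the chitosan and enter the medium. Amorphous material can supersaturate and crystallize, but even complete release reaches only one eighth of the concentration this medium holds stably, so there is no drive to precipitate and ample capacity for dissolution. Five times as many particles also bring roughly five times the surface area, preserving the fractional rate.

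The missing tenth could remain bound to chitosan, degrade or be lost during sample clarification. Binding and degradation should be roughly proportional at these concentrations, and the stated stability argues against much degradation anyway. A fixed loss to a filter or vessel would matter less at the higher loading, moving the result only toward 50 µg/mL.

The sample finally reaches a calibration that ends at 15 µg/mL, so it needs dilution. A fivefold dilution brings the expected value to 9 µg/mL and complete release to 10 µg/mL, while a poor batch releasing just 20% would still reach the lowest standard. Using test medium keeps the curcumin dissolved and the injected matrix unchanged.

Anticipate about 45 µg/mL at four hours. Specify a fivefold dilution, 1 mL of clarified sample made up to 5 mL with test medium, giving about 9 µg/mL for HPLC, and multiply the result by five. I am confident in this scaling.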